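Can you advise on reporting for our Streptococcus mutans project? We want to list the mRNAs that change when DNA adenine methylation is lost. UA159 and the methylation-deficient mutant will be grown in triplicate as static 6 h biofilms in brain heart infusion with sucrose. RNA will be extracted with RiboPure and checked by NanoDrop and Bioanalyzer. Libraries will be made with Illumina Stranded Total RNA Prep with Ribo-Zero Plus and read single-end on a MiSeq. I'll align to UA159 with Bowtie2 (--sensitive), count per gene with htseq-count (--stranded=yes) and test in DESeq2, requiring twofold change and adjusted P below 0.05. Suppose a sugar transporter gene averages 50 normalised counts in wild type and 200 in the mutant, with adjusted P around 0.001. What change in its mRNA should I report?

Going from 50 to 200 looks like a fourfold increase, provided the counted reads come from the mRNA. Here they would not. Illumina Stranded Total RNA Prep uses dUTP chemistry, so a single-end read aligns opposite to its source transcript. With --stranded=yes, htseq-count accepts only reads aligning to the same strand as the gene. It will therefore discard the transporter's mRNA reads, mostly as "no feature", and count antisense RNA plus a little wrong-strand background.

Using the same setting for both strains does not rescue this. The difference could reflect antisense transcription, read-through from an opposing gene or leakage that tracks the mRNA, and a small adjusted P cannot distinguish them.

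Recount the existing alignments with --stranded=reverse, which should sharply increase the reads assigned to genes, and rerun DESeq2 for the whole list. No new sequencing is needed.

You should not report any mRNA change from these counts. The transporter could be up, down or unchanged, so list it only if the corrected result meets your thresholds.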